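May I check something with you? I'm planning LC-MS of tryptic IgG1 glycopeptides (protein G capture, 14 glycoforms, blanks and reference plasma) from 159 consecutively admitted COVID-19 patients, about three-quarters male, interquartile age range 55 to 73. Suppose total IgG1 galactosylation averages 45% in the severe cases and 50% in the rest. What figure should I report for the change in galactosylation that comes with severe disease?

The obvious figure is five percentage points lower, or 10% in relative terms. But galactosylation also falls with age and differs by sex, and consecutive admissions aren't matched, so your severe cases may well be older and more often male. At roughly 0.3 to 0.4 points per year, a gap of five to ten years, quite possible with your age spread, would explain around two to four of those five points. That's too much to ignore. I'd label five points as the unadjusted difference, then regress galactosylation on severity, age and sex. The severity coefficient, with its confidence interval, is the association to report, and those two means alone can't supply it.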